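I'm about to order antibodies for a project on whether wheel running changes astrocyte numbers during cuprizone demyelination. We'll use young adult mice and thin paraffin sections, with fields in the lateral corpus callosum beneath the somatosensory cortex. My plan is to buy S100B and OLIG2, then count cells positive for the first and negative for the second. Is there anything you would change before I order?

Put GFAP on the order. In lateral callosal sections like yours, S100B can leave a third or more of GFAP-positive cells unlabeled, with or without cuprizone, even though it catches nearly all at the midline. OLIG2 helps remove oligodendroglia, but it cannot supply astrocytes that never stained. Coverage in your particular region matters more than how easily the cells can be counted. Stain runners and sedentary mice for GFAP at 1:200, use matched lateral positions, and report GFAP-positive cells, since GFAP itself may not reveal every astrocyte.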